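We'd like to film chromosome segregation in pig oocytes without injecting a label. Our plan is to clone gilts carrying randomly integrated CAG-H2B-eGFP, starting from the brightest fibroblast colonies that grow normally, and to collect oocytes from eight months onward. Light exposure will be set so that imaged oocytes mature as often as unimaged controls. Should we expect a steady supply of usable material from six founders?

Phototoxicity is what people usually ask about, and your unimaged controls take care of it. I'm more concerned that you select for the highest output of a functional protein, test it briefly in culture, and then depend on the animal reaching maturity. Growing cells continually dilute what they make, so they say little about what an oversupply does over months in cells that must last a lifetime.

With this construct in pigs, the trouble appears at three to five months. Animals that seemed normal at birth can develop tremor, hind limb lameness and ataxia severe enough for euthanasia. Too much histone fusion is the likely explanation, so picking the brightest colonies probably adds to the risk. You might get no mature donors at all. Extra founders would share the hazard, and since offspring are affected too, it can't be dismissed as a side effect of cloning.

No safe expression threshold is known, so I wouldn't simply choose dimmer CAG colonies. Instead, place a promoterless IRES-H2B-eGFP after the stop codon of ACTB, in its 3′ untranslated region, keeping the native polyadenylation signal. Heterozygotes are healthy breeders, with cells about half as bright, which is sufficient for live chromosome imaging. Verify both junctions and the remaining wild-type allele, and clone from uniformly labeled colonies. Confirm the signal in oocytes themselves, since their expression may differ from that of fibroblasts, and follow the gilts' gait right up to collection.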